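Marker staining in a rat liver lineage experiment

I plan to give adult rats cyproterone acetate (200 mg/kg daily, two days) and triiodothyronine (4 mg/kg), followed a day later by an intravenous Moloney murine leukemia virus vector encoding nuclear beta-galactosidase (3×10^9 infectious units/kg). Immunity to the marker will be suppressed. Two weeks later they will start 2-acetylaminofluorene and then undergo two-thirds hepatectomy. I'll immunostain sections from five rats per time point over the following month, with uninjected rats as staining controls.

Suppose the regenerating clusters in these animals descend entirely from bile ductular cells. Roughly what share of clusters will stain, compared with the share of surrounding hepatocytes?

A cluster will stain only if its founding cell carried the provirus, so the question is which cells get marked at injection. A Moloney vector needs mitosis to reach the chromosomes and integrate, and it stays infectious for only hours in the animal. Cyproterone acetate and triiodothyronine drive a wave of hepatocyte division during that window, and the fenestrated sinusoids give the vector direct access to those cells.

Could the vector also mark ductular cells, producing stained clusters that you would wrongly credit to hepatocytes? For that to spoil the comparison, ductular cells would have to be transduced at a rate approaching that of hepatocytes. These mitogens act mainly on hepatocytes, however, and the biliary epithelium remains largely quiescent and sits behind a basement membrane. The ductular cells proliferate heavily only after 2-acetylaminofluorene and hepatectomy, more than two weeks after injection, when no infectious vector remains. The vector cannot replicate, so marked hepatocytes cannot pass it to them. An occasional dividing Kupffer or endothelial cell may be marked, but those cells do not found hepatocyte clusters. Stray labeling is therefore too rare to change the result.

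Meanwhile, the marked hepatocytes should persist because immunity to beta-galactosidase is suppressed. Since 2-acetylaminofluorene blocks their division, they will appear mostly as scattered single cells or small groups with stained nuclei. Their frequency depends on transduction efficiency, with a few percent to around ten percent being a rough expectation.

If the clusters descend entirely from ductular cells, essentially none of them should stain at any time point, while the surrounding hepatocytes stay labeled at about their original frequency.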